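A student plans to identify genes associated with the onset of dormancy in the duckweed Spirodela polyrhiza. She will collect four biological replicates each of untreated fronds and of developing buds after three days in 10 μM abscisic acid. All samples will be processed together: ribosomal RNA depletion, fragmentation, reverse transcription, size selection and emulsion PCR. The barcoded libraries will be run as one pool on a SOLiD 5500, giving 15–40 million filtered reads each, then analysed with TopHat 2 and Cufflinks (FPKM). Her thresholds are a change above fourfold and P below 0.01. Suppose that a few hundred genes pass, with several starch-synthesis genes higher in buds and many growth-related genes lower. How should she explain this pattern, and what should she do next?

The first consideration is whether the method could have produced the pattern. Fragmentation, reverse transcription and amplification do favour some sequences, but each gene is compared with itself in samples processed together and sequenced as one pool. Those preferences therefore largely cancel. To mislead, they would have to differ more than fourfold between tissues, consistently across replicates, and happen to sort genes into starch synthesis and growth. That is very unlikely, and 15–40 million reads is adequate for all but weakly expressed genes.

FPKM is also a relative measure, so a fall in abundant photosynthetic transcripts could raise the apparent level of others. Even losing a third of the transcript pool would inflate the remainder only 1.5-fold. This could move borderline genes across the threshold, but would not create large changes in opposite directions.

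Finally, the buds differ from fronds in developmental stage as well as hormone exposure, so some genes will be general abscisic acid responders or markers of young tissue. That limits claims about individual genes, but does not undermine a search for associated candidates. Young buds would ordinarily be rich in growth transcripts, so youth alone is a poor explanation for their decline.

She should interpret the pattern as a real developmental shift: abscisic acid is inducing turions, the dormant buds of Spirodela, which slow their growth and store starch. The genes are associated with dormancy onset, without yet being shown to cause it. Next she should check the list with false-discovery correction, test for functional enrichment, and confirm selected genes, such as those for ADP-glucose pyrophosphorylase and starch synthases, by RT-qPCR in fresh samples with validated reference genes. A time course with starch measurements, including untreated buds and treated mother fronds, would then pick out early, turion-specific regulators for functional testing.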